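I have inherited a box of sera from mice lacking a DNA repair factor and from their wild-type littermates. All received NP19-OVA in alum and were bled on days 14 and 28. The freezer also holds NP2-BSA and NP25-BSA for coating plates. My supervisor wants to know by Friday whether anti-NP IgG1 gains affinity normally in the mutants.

Most people would start with an ELISA on the two coats and take the ratio of titers. Is there any reason I shouldn't?

The NP19 makes me pause briefly. That much hapten lets NP-specific cells crowd out OVA-specific ones, which can conceal a gene's effect on the balance between them. For that question I would need lighter conjugates with opposite dominance, and probes for both targets. But I have been asked about affinity within the anti-NP response. That comparison needs no OVA competitors, and a dense conjugate serves it well.

So I will use these sera. I will run serial dilutions of each on both coats, detect IgG1, and put a pooled reference and both genotypes on every plate. NP2-BSA captures mainly high-affinity antibody, whereas NP25-BSA captures low-affinity antibody as well. For each bleed I will divide the NP2 titer by the NP25 titer, then compare the rise from day 14 to day 28 between genotypes, treating each mouse as one replicate. No new immunizations are needed.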